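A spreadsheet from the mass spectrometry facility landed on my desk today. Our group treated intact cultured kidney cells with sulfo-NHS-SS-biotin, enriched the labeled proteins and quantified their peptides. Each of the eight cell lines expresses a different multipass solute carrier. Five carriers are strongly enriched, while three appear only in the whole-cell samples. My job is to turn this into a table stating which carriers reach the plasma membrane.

I can't write "intracellular" beside those three yet. The spectrometer sees what the beads captured, and capture depends on reactive extracellular amines. A surface carrier with hidden lysines would give this same pattern, however well the other five behaved.

I'll look at each construct's predicted structure for outer lysines that are exposed, clear of the membrane and free of salt bridges. Before believing an absence, I also need a known surface-localized version of that carrier to label well above an ER-retained one.

Any carrier failing either check needs a readout independent of amines. I'll image its C-terminal mCherry fusion with EGFP-CAAX by confocal microscopy, beside targeted and retained controls, selecting cells blind and keeping settings and threshold rules fixed. My per-cell score will be the thresholded Manders coefficient: marker intensity in double-positive pixels over all above-threshold marker intensity. I'll average across independent transfections.

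That should support coarse calls, though overlap won't establish insertion. For confirmation I'll blot isolated plasma membranes, normalize to Na/K-ATPase, probe for ER contamination and compare with retained protein. Meanwhile, those entries read "unresolved."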